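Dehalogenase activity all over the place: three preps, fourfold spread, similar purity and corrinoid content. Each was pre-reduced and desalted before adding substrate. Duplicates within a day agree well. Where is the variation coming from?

Most likely, different fractions of the enzyme are still in the active Co(I) state when you add substrate. Desalting removes the reductant, so traces of oxygen or a longer wait can leave much of it as Co(II). Total corrinoid content won't reveal that, and duplicates share the same history.

To check, reduce and desalt all three preps on one day, recording the Co(I) band near 390 nm just before assaying. Also assay each with reductant present, for example 2 mM titanium(III) citrate and 0.5 mM methyl viologen, alongside a no-enzyme control.

If the rates converge or track the 390 nm signal, the variation is in the handling. Equilibrate columns in the box overnight, fix the time between desalting and substrate addition, and measure protein after the column. Unless you need single turnovers, leave the reductant in. If Co(I) still fades and you desalt into Tris, try phosphate alongside it at the same pH. Tris can speed Co(I) decay even without oxygen, though it may not in your enzyme.

If the spread persists with excess reductant, the preps really differ. Assuming yours is an iron-sulfur dehalogenase, suspect incomplete or damaged clusters, since these deliver the electrons. Compare iron per protein, expecting about eight for two intact clusters, and reconstitute anaerobically if it is low. If iron matches, check corrinoid identity by LC-MS.

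Keep single-use aliquots of your best prep and run one every assay day, so you can separate day effects from prep effects.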